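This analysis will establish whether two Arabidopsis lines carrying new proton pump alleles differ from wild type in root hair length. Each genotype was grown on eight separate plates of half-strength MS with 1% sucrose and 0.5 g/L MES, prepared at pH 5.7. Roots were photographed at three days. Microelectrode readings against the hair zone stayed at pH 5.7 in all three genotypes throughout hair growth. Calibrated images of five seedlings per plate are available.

Most analysts would begin by comparing each line's mean hair length with wild type on the existing plates, and that is the right analysis here.

It becomes misleading when strongly pumping roots acidify a lightly buffered medium. Low external pH shortens hairs, so a line capable of making longer hairs can appear to make shorter ones. Separating those effects requires plates with 10 mM MES alongside the standard ones. In this experiment, the pH beside the growing hairs remained at 5.7 for every genotype. Acidified medium therefore cannot explain a difference, and no additional plates are needed.

The analysis will proceed as follows.

1. Image files will be coded so that the person tracing them does not know the genotype. Damaged roots and roots that have lost contact with the agar will be excluded before decoding.
2. Ten mature, fully visible hairs will be traced from base to tip in the same region of each root, giving up to 400 hairs per genotype.
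3. Lengths will be averaged within seedlings and then within plates. The eight plate means per genotype will serve as replicates.
4. Plate means will be plotted and fitted by one-way analysis of variance. Residuals will be inspected, and lengths will be log-transformed if their spread increases with the mean.
5. Each line will be compared with wild type using Dunnett's test at a family-wise significance level of 0.05.
6. The report will give each difference with its adjusted 95% confidence interval, together with the medium recipe, pH readings, sample sizes and exclusions.

A difference in either direction will be interpreted as an effect of genotype on final hair length under these conditions. Because final length combines growth rate and growth duration, any claim about either would require time-lapse imaging.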